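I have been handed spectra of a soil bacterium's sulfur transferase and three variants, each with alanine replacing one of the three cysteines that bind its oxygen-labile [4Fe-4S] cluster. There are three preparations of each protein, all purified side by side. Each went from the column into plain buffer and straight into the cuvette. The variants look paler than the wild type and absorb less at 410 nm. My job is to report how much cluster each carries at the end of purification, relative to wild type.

A hasty report could overstate how well these variants keep their cluster, if it rested on reconstituted samples. Incubation with excess iron and sulfide can probably fill a site that lacks one ligand, bringing its absorbance close to wild type. With such samples I would need spectra from before the treatment, and I would want double and triple substitutions before dismissing any ligand.

These proteins, however, went directly from column to buffer to cuvette. Nothing had a chance to refill them, and their state after purification is exactly what I was asked about. The ordinary reading holds, so paler protein means less cluster.

I will subtract the buffer blank, check for scattering, and calculate A410/A280 for every preparation. Then I will divide each variant's ratio by that of the wild type purified alongside it and report the mean and spread. I will label these as absorbance estimates of relative occupancy, since the wild type may itself be only partly loaded. This job needs no further constructs or treatments.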